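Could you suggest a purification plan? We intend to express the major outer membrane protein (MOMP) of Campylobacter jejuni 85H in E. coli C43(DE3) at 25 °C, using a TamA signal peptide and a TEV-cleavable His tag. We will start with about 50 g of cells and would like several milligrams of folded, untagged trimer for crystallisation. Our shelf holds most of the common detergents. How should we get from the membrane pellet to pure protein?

Extract the total membranes directly with 5% Elugent, and leave out the customary sarkosyl wash. That wash suits MOMP in its native host, but in E. coli preparations the protein afterwards stays insoluble in SB3-14, LDAO and octyl-POE, which is easily mistaken for misfolding. Untreated membranes release it much better. Direct extraction with 1% SB3-14 also works, but your TEV protease may be inactive in it.

1. Homogenise the membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent, and rotate overnight at 4 °C.
2. Centrifuge for one hour at 100,000 × g. Dilute the supernatant to 1.25% Elugent and circulate it over nickel resin overnight at 4 °C.
3. Wash with 30 mM imidazole in 0.25% Elugent, then elute with 250 mM imidazole.
4. Add 1 mg of His-tagged TEV protease and dialyse overnight at room temperature against buffer with 10 mM imidazole.
5. Collect the flow-through from a second nickel pass and gel-filter it into 0.45% (w/v) C8E4.

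Plan your crystallisation around roughly 10 mg of protein.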